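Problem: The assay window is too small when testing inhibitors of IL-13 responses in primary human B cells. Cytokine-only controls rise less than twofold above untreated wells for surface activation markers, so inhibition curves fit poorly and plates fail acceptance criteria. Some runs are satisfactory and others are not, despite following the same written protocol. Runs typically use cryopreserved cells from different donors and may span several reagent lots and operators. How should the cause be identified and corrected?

The likeliest cause is variation in donor responsiveness or post-thaw condition. Review raw control values by donor, lot and operator, then test good and poor donors together with old and new reagents, measuring CD23 and 15-minute pSTAT6, with IL-4 as a positive control.

1. If failure follows the donor, prescreen and bank donors giving at least threefold CD23 induction over time-matched untreated wells. Screening on pSTAT6 can pass poor responders, possibly because some express more of a truncated IL-13Rα1 that triggers pSTAT6 but dampens later responses.
2. If viability is low or both cytokines fail, standardize thawing and rest cells for two hours.
3. If failure follows the IL-13 lot, replace it, titrate and freeze single-use aliquots.
4. If untreated wells are high, test and reserve a low-background serum lot.

If pSTAT6 is strong but induction remains small, extend culture to 48 hours, change donors, or use pSTAT6 if you only need to measure inhibition of proximal signaling. Run inhibitors near the IL-13 EC80.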